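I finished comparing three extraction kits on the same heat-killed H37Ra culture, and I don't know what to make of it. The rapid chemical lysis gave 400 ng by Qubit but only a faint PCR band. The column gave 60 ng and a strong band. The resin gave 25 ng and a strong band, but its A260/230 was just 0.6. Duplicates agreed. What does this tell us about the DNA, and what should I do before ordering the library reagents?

I'd go with the column, but keep the resin in contention. The column's 60 ng amplifies well and is enough for most Illumina preps.

The rapid lysis probably released more DNA but left in inhibitors, such as detergent, salt or cell debris. Qubit measures double-stranded DNA without telling you whether enzymes will work on it. Too much template or a reading inflated by the crude lysate is also possible. Repeat the PCR neat, at 1:10 and at 1:100, and spike some lysate into a column DNA reaction. A stronger band on dilution, with suppression of the spiked reaction, points to inhibition. Then bead-clean an aliquot at 1.8× and remeasure. If most of the 400 ng survives and amplifies, lysis plus beads may be your best method. Compatibility depends on the reagent: GenoLyse can work after ethanol precipitation and beads despite its alkali, whereas Xpert sample buffer extracts can fail even after purification.

The resin's A260/230 says little, because ratios are unreliable at such low concentrations. Boiling can leave some DNA single-stranded and under-read by Qubit, but heated resin extracts can still work with Illumina DNA Prep, so bead-clean it too.

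Before ordering, screen all three with a roughly 600 bp mycobacterial PCR and drop any that still amplify poorly, whatever their yield. Run the rest on a genomic TapeStation or gel, since a short PCR product can hide degradation. Fragments mostly above a few kilobases are fine for short reads. Passing these checks doesn't guarantee a library, so buy the smallest kit that accepts your yield and sequence duplicates of each, checking mapping, depth and coverage in GC-rich regions. If your real samples will have fewer cells, include one at that level.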